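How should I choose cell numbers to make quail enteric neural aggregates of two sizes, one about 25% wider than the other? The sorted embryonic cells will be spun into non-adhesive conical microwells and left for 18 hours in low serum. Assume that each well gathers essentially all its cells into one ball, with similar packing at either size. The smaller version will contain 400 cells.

Setting size through cell input calls for care when cells assemble themselves. In rotating suspension, these cells give smaller and disproportionately more aggregates beyond about 0.5 million cells/ml, although their growth is self-limiting. The suggested reason is that numerous early clusters compete for free cells and later fuse badly.

For more cells to yield smaller aggregates, though, the number of aggregates must be free to rise. With one ball per well containing essentially every cell, there are no rival clusters to share the supply.

Ordinary geometry therefore does the job. At equal packing, volume follows cell number, and diameter follows its cube root. Multiply 400 by 1.25 cubed, which is about 1.95. Load 400 cells per well for the small aggregates and about 780 for the large ones.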